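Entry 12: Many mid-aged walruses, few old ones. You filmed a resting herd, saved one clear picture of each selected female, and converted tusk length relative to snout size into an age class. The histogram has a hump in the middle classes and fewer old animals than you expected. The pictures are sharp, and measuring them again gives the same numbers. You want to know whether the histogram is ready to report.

Reopen the video, compare many frames per animal, and remeasure where the tusk lies most nearly perpendicular to your line of sight. Do this even for convincing profiles. Unnoticed tilt shortens tusks and lowers ages, and remeasuring the same picture repeats the error. Roughly a third of fine assignments may move, against few broad ones. That figure is tentative, so count your own changes. If the footage is gone, pool into 0–2, 3–5 and 6+ years, and state that ages probably skew young and the hump may include older animals.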